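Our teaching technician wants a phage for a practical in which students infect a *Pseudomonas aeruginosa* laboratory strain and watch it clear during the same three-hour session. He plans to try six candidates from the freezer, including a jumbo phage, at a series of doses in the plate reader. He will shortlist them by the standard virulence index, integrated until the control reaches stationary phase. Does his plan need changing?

The plan suits its purpose. If he were cataloguing hosts, he would need full-day scores, since certain jumbo phages clear this species only after the control stops growing and so receive very low indices. His students, however, must see lysis before they leave. A late lyser would be useless to them, and the standard index rightly puts it near the bottom. He should rank all six over the same dose range and take the best scorer whose curve falls within three hours at the classroom dose.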